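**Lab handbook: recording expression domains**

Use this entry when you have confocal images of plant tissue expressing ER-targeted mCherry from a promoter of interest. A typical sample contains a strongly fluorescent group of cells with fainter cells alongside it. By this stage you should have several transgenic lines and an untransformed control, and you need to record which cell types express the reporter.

1. Take thin sections through the faint cells' nuclei at high magnification and suitable exposure, because brightness alone cannot establish expression.
2. Count cells showing a network and a ring around a dark nucleus, because ER protein generally stays put. Allow for inheritance through division.
3. Record cells with only nuclear and cytoplasmic signal as probable recipients, because these constructs can also make free mCherry that crosses plasmodesmata in every line.
4. Verify the boundary with ER-targeted CFP from the same promoter at comparable sensitivity, because imported protein can mask weak expression.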